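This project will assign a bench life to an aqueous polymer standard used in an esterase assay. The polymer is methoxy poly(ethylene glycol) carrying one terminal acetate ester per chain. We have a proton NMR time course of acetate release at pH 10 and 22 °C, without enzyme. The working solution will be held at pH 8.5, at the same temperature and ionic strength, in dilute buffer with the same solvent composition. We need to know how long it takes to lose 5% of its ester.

Scaling a hydrolysis rate by bulk hydroxide fails for polymers of 2-(dimethylamino)ethyl acrylate. Their esters sit among many amino groups, which probably alter the local environment, and their hydrolysis slows over time, probably as carboxylates accumulate along the chain. Such polymers need separate early and late rates measured at the storage pH.

Our polymer has one ester on an uncharged chain with no amino groups. Cleavage releases acetate into solution and leaves a neutral alcohol, so no ester acquires a charged neighbour. Both pH values also lie in the range where hydroxide attack dominates for a simple ester. We will therefore use a single rate constant and the usual tenfold change per pH unit.

1. We will calculate the released fraction x at each time by dividing the free acetate integral by the sum of the free and bound acetate integrals.
2. We will fit one straight line to −ln(1 − x) against time. Its slope is the rate constant at pH 10. We will inspect the residuals and the pH record as routine checks.
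3. We will multiply that constant by 10^(8.5 − 10), or about 0.032, to obtain the storage rate k. The upper confidence bound will be scaled in the same way.
4. We will measure the fraction x0 already hydrolysed in the fresh working solution. The remaining budget is B = −ln(0.95) + ln(1 − x0), which is 0.051 for intact material.
5. We will report the bench life as B/k, using the upper bound on k and rounding down. It should be about thirty times the corresponding life at pH 10.
6. We will keep a separate preparation tightly capped until that time, and then confirm that its pH has held and its ester loss is no more than 5%.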